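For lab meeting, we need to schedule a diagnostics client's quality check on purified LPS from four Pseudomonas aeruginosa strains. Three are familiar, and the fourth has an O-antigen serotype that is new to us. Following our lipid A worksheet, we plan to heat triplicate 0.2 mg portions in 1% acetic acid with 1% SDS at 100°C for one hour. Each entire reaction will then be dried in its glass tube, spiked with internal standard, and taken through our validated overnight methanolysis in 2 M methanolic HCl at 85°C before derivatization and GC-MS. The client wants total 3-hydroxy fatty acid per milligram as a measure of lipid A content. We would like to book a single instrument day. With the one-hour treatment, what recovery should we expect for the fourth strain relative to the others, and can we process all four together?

Could an unfamiliar LPS release its lipid A more slowly in that hour? It could, although the bond being cleaved joins Kdo to lipid A, far from the O-antigen, and SDS helps disperse aggregates.

Would I even see incomplete cleavage? I would if we collected a lipid A pellet or extract and discarded the rest. Here, the entire reaction is dried in its own tube. Cleaved and uncleaved material both enter methanolysis, which releases ester- and amide-linked fatty acids from either. The yield of the one-hour step therefore drops out of the measurement.

Could I lose analyte before the internal standard goes in? There is no transfer, and the fatty acids are still bound or are poorly volatile free acids. Could SDS interfere? It can yield dodecanol, but every tube carries the same load, and the hydroxy fatty acid derivatives have distinguishing ions.

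Might the new O-antigen masquerade as lipid A? Some Pseudomonas O-antigens carry 3-hydroxybutyryl groups, but GC-MS readily separates that short acid from the 3-hydroxydecanoate and 3-hydroxydodecanoate of lipid A.

What, then, would I make of a low value for the fourth strain? Longer or more abundant O-chains would add mass without adding fatty acid, while a difference in acylation could change the hydroxy fatty acids per molecule. Either would be a real difference in the quantity the client requested, rather than poor recovery.

Does the run fit? Four strains in triplicate give 4 × 3 = 12 samples. Assuming 30 minutes per injection, that is 12 × 0.5 = 6 hours, leaving room for routine standards and blanks.

I expect essentially the same recovery for all four strains, with high confidence, though their content per milligram may differ. I would process them together with the one-hour treatment unchanged and book the single instrument day after the overnight methanolysis.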